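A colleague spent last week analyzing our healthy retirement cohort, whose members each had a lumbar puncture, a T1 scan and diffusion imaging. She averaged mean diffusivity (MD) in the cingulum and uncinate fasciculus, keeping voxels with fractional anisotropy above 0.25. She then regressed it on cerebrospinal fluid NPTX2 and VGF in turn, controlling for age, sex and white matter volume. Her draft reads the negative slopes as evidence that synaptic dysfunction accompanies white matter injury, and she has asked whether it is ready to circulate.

Slopes like these can arise from shared biology, but also from ventricular size. Someone with large ventricles may have more dilute protein and also more fluid mixed into white matter voxels. That fluid has about four times the diffusivity of white matter, so a little raises MD appreciably. A mildly contaminated voxel can still pass her anisotropy cutoff, and white matter volume does not measure the ventricles.

The draft therefore needs another analysis. She should regress total ventricular volume on intracranial volume, standardize the residual, and add this variable, V, to every protein and tract model, keeping the participants identical. NPTX2 and VGF each need their own verdict. Her table should show both coefficients, their confidence intervals, and the attenuation, 1 − (coefficient with V / coefficient without V).

A slope that holds can be called independent of ventricular size. One that shrinks substantially cannot be separated from ventricular enlargement. That would not prove an artifact, since enlargement also reflects real neurodegeneration, but her present conclusion would have to be softened.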